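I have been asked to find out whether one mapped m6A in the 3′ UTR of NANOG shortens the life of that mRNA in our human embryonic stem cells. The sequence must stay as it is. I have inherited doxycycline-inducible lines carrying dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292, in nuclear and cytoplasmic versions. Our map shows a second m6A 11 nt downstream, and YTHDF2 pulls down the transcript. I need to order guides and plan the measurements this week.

Guide placement will decide whether this works. My instinct is to bind beside the site, since ALKBH5 prefers single-stranded RNA. But with this construct the spacer should cover the methylated adenosine, and a gap of just 3 nt can mean no editing. Long offsets belong to full-length ALKBH5 on dCas13b, so I can't borrow them. The isolated domain's weaker RNA binding may explain its short reach, though how it gets at a covered base is unknown.

First, I'll call the adenosine 0, take the 28 nt from −14 to +13, check that this window is unique, and use its reverse complement as the spacer. The best position within the spacer isn't settled, so I'll also try −20 to +7 and −7 to +20 and keep the strongest. The sharp boundary rests mostly on one site, so I'll check it with a flanking guide, which I expect to be negative.

Second, I'll use the cytoplasmic line. Either version can demethylate, but the cytoplasmic one is the choice for YTHDF2-mediated decay.

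Third, I'll induce for about 24 hours and run SELECT, the elongation and ligation qPCR assay. ΔCt is the Ct at my site minus the Ct at an unmethylated position on NANOG. ΔΔCt is induced ΔCt minus uninduced ΔCt, and relative product is 2^(−ΔΔCt). More product means less methylation, and I should expect only partial removal. MeRIP would pool my two sites and could understate the change. The neighbour gets its own SELECT assay, because I can't assume it is spared.

Finally, I'll run a non-targeting guide, and my chosen guide with the inactive H204A fusion, measuring NANOG abundance and decay throughout. The guide sits where YTHDF2 binds and could simply block it. I'll credit demethylation only with the loss of input-normalised RIP signal beyond that seen with H204A.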